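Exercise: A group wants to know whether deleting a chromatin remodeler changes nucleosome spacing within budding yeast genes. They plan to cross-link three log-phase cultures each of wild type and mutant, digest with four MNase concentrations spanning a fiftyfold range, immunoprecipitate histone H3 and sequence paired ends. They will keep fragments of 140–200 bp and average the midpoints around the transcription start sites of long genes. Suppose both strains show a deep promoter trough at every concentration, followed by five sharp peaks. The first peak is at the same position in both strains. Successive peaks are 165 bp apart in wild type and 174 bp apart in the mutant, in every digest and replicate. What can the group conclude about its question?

Start with where the peaks fall. The first nucleosome occupies the same position in both strains, and each later one sits another 9 bp downstream in the mutant. By the fifth peak, the difference is 36 bp. A displaced array would move every peak equally, so this accumulating shift looks like wider spacing.

What could make that interpretation wrong even though the experiment was done well? The strongest candidate is digestion. MNase prefers certain sequences, trims nucleosome ends and destroys some particles sooner than others, so unequal digestion can make two samples look different. Yet the same spacings appear over a fiftyfold concentration range and in every replicate. A digestion artifact should change across that range, and trimming would hardly move midpoints progressively farther with each nucleosome.

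The size filter deserves a thought, because it excludes smaller particles and could distort apparent occupancy, especially at promoters. However, the question concerns distances between nucleosomes within genes, and 140–200 bp is appropriate for those. The H3 immunoprecipitation also makes it unlikely that other bound proteins account for the peaks.

Averaging could mislead if the mutant's arrays were disordered, leaving broad bumps whose centers were hard to locate. Here all five peaks remain sharp. Using long genes keeps gene ends from intruding, and the shared first peak argues against an alignment error. An average can still conceal genes that respond differently, but that doesn't erase the overall shift.

The group can conclude that deleting the remodeler increases average nucleosome spacing over the first five nucleosomes of these long genes by about 9 bp, from 165 to 174 bp, without moving the first nucleosome. I am very confident in that reading, and it needs no further control. They should word it as an effect of the deletion, since these data do not establish whether the remodeler sets the spacing directly or acts through something else, such as transcription.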